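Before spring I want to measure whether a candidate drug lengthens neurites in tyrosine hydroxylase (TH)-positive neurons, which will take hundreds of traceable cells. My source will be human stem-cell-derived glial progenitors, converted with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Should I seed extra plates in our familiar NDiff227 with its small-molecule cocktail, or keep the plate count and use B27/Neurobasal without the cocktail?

Similar neuron totals can conceal very different TH counts. Cocktail-free B27/Neurobasal gives these cells around ten times the TH fraction or more, so I'd need roughly tenfold more standard plates to match it.

Base and cocktail both matter, so I'll copy everything. Doxycycline stays at 2 µg/mL from day 1. Day 3 brings Neurobasal, vitamin A-free B27 (1:50), L-glutamine (1:100), non-essential amino acids (1:100) and penicillin-streptomycin (1:500), plus GDNF (2 ng/mL), NT3 (10 ng/mL), LM22A4 (2 µM) and dibutyryl-cAMP (0.5 mM). I'm taking the second option and tracing at day 21.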